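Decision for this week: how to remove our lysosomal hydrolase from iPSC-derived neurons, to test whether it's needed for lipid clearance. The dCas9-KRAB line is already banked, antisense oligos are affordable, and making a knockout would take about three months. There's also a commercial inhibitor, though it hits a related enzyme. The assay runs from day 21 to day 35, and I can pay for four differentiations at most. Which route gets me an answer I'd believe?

Use the dCas9-KRAB line. Its main risk is leftover enzyme, because lysosomal hydrolases are long-lived and a small fraction of normal activity can clear substrate, so start repression early.

1. Test three or four guides near the transcription start site in iPSCs. Keep the best two by enzyme activity, aiming for at least 95% loss under conditions that exclude the related enzyme.
2. Spend one differentiation on a pilot, measuring activity at days 21 and 35, since dCas9-KRAB can silence during differentiation.
3. Use the other three as replicates, each with both guides, a nontargeting control and a cDNA rescue. A cDNA on its own heterologous promoter normally escapes the guides.

Keep conditions in separate wells and avoid serum or wild-type glia, because neurons can take up the enzyme from their medium.

I'd believe a defect seen with both guides and reversed by rescue. I wouldn't believe a negative with appreciable activity remaining, so if the pilot shows that, save the three differentiations and make the knockout. Antisense oligos are better if early loss disrupts differentiation, though existing enzyme will decay slowly. Use the inhibitor only as supporting evidence in spare wells.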